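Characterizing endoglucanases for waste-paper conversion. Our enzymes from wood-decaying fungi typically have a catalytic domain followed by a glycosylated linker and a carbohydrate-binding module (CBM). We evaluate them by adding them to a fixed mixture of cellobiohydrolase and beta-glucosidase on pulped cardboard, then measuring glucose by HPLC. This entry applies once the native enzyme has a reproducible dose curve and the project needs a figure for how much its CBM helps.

1. Express three forms in one host: the complete enzyme (F), the core with its linker (L), and the catalytic core only (C). This is the essential step. An exposed glycosylated linker can make L less effective than C on biomass, so comparing only L with F may overstate the module's help severalfold.

2. Terminate L immediately before the CBM. For C, identify the core's last helix from a related structure or model, and cut a few residues later, keeping the whole fold but excluding the Ser/Thr-rich run. The margin matters because even a slightly short core can lose thermal stability.

3. Measure each melting temperature and set digestions well below the lowest. Rebuild C with a longer end if it does not survive assay conditions, or its decay will count as a CBM benefit.

4. Determine molar activities on carboxymethylcellulose and cardboard, and load by moles. Activity units are misleading here because a stable protein that excels on a soluble substrate can still struggle on fibers.

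5. Add each form to the fixed mixture over a range of at least a hundredfold, concentrating points at the low end. Interpolate the dose D needed for a common glucose yield at one time point. Repeat for several yields and estimate uncertainty, because doses are poorly defined where curves flatten.

6. Report D(C)/D(F) as the net gain from the CBM and linker, and D(L)/D(C) as the residual linker's effect. Multiplying them recovers the simple deletion ratio. A linker effect near one means the truncations agree. When it is clearly greater, put the net gain first. Neither comparison measures the CBM purely, since freeing a linker's end may change its behavior.

7. Verify both ratios for each enzyme at the intended pulp consistency. Support for the penalty is limited and varies by laboratory. Your linker could be harmless or useful, and high solids can diminish the gain from a CBM.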